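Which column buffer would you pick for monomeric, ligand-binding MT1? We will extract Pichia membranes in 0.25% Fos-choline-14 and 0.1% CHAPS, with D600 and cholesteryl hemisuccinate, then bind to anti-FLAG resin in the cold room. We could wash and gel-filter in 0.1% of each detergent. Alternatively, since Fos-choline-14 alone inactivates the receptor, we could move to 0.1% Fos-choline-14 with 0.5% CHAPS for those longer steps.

Best answer. Your second option shifts the balance from the detergent that disperses to the detergent that protects, as though dispersal were finished once the protein left the membrane. That isn't a safe assumption. A membrane protein depends on its surrounding detergent at every step, and a mild one that is poor at separating proteins from lipid and from each other may allow clusters wherever it predominates.

With MT1, CHAPS alone gives active oligomers, probably incompletely dissolved lipid-protein complexes, and preparations rich in CHAPS also give oligomers or aggregates. Your extraction might soften that effect, but I wouldn't count on it with a fivefold excess on the columns. You risk losing monomers while a binding assay on the pooled material still reassures you.

Take the first option. A little CHAPS is enough to preserve binding, and it needn't reach its own critical micelle concentration of about 0.5% when Fos-choline-14 is there to form micelles. Use 0.1% of each for washing, elution and gel filtration, keeping the ligand and sterol in. Assay the monomer fractions separately. If you have to tune the buffer, change only CHAPS, seek the lowest level that preserves their binding, and keep Fos-choline-14 at least equal to it by weight.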